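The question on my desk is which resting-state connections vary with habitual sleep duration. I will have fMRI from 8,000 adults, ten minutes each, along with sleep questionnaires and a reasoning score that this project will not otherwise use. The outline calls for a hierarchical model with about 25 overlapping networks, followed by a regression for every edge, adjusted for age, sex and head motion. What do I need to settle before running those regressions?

First I need to fit two scales and choose between them by held-out prediction, because every sleep association depends on what the nodes represent. At 25 modes, temporally distinct subcomponents share a time course. A larger fit keeps the broad networks and represents most of those subcomponents better.

In a cohort this big, 100–150 modes can also make connectivity far more alike across people. That might mean fewer spurious edges, which would help me. It might instead mean more shrinkage toward the group prior, which could hide the differences I want. So likeness won't be my criterion.

I'll work as follows, remembering that these settings and the selection rule are serviceable choices without proof of superiority.

1. I'll smooth to 5 mm FWHM and fit 25 and 150 modes with stochastic PROFUMO, since classic PROFUMO can discard all but about 40. For the big run I'll allow four to nine days, 10 cores and 90–100 GB.
2. The version alone may not preserve the extras, so I'll count non-empty, non-artefactual modes for the group and for subjects. Subject-to-group map similarity below about 0.1 counts as noise, and above 0.99 as reversion to the prior.
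3. If few extras remain, I'll review possible contributors, namely subject numbers, smoothing, unequal cortical and subcortical smoothness, and subject-level SVD reduction. Failing that, I'll stay at 25.
4. I'll pair maps across fits and retain matched and added modes, with the edges linking them.
5. I'll compute partial correlations using a Tikhonov parameter of 0.01, then take z = artanh(r).
6. I'll compare cross-validated prediction of reasoning, keeping sleep out of the choice.

Should my argument come to rely on consistency, I'll regress both map sets onto split halves of held-out subjects' data without the connectivity prior. I'll compare consistency and individual identification for all edges and for matched modes alone, and drop that argument if the gain disappears or identification suffers.

I'll run the sleep regressions on the fit that predicts reasoning best.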